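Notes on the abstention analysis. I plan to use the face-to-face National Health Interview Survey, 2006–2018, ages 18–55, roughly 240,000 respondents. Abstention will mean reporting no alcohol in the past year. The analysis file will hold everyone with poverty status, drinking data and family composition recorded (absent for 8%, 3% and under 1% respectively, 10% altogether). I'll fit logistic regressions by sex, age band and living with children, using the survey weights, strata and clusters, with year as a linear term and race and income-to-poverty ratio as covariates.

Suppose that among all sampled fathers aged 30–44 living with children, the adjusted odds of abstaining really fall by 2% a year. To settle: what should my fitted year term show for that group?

Survey-weighted logistic regression was built for probability samples with known weights, strata and clusters. Reading its year term as a trend also relies on the outcome meaning the same thing each year. These data fit well: they are repeated household samples with essentially stable alcohol questions, ending before the 2019 questionnaire redesign. The sample design changed in 2016, but the supplied design variables accommodate that when the years are pooled correctly.

The less certain assumption is that complete records represent everyone sampled. People who withhold income or drinking answers may well differ from the rest. However, exclusion that depends only on year, race or income does not bias a correctly specified model containing those terms. Even a steady tendency to lose more drinkers than abstainers mainly moves the intercept. To distort the slope, the relative retention of abstainers and drinkers must change over time.

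A 2% annual fall compounds over twelve years to an odds ratio of about 0.78. Erasing it would require relative retention to drift by about 27%, and halving it would require about 13%. If fathers resemble the whole sample, with 10% excluded, even halving means something like abstainers going from 90% retained to completely retained while drinkers slip slightly. Most exclusions arise from the income question, and nothing suggests such a large, drinking-specific change. Any drift is likely to move the annual odds ratio by only a few thousandths.

The fitted year term should therefore be about −0.020 on the log-odds scale, or an odds ratio near 0.98 per year. Assuming roughly 20,000 to 25,000 such fathers, a fifth of them abstaining, and a modest design effect, a rough 95% interval would be 0.97 to 0.99. The planned analysis should recover the decline, which amounts to about 22% lower odds in 2018 than in 2006.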